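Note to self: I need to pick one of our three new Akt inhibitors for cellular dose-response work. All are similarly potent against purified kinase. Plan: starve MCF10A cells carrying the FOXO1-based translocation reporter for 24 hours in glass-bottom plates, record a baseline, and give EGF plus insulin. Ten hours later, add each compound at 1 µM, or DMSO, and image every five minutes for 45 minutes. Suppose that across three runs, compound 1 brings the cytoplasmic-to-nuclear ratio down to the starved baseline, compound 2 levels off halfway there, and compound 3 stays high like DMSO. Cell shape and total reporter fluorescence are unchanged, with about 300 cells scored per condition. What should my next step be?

The three compounds are similarly potent against purified Akt, yet at 1 µM they give complete, partial and absent reporter responses. With three runs and about 300 cells per condition, sampling noise is an unlikely explanation, and I only need to choose one for a dose-response study.

DMSO can perturb cells, and adding liquid can change temperature, but the vehicle wells receive both and stay high. They also show that EGF and insulin still sustain signalling after ten hours, so natural decay does not explain the fall. Starvation and repeated illumination can both stress cells and drive FOXO1 into the nucleus, but these exposures are shared with the vehicle wells too.

The compounds could fluoresce, quench the reporter or round up the cells, distorting the ratio. Unchanged total fluorescence and shape argue against each of those. Any albumin in the medium could bind the compounds unequally, and permeability, efflux or competition with cellular ATP could also separate them. Those would help explain why compounds 2 and 3 underperform without making either a better choice in this medium. Compound 2 has levelled off, so the short recording is unlikely to be hiding a slow, complete response.

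The reporter depends on nuclear export and upstream signalling as well as Akt, so compound 1 could be acting partly elsewhere. However, it is already known to inhibit the kinase, and it promptly returns the ratio to the starved level, as Akt inhibition should. Nothing here points to a second target, and selectivity need not be settled before measuring a curve. Reaching baseline may saturate the reporter, which means that most of my doses should lie below 1 µM.

I will take compound 1 into the dose-response experiment, using half-log steps from about 1 nM to 3 µM with the same timing, baseline and vehicle control. My one precaution is to hold the DMSO concentration constant across the dilutions. I am confident that it is the best of the three for this assay, though its cellular potency remains to be measured.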